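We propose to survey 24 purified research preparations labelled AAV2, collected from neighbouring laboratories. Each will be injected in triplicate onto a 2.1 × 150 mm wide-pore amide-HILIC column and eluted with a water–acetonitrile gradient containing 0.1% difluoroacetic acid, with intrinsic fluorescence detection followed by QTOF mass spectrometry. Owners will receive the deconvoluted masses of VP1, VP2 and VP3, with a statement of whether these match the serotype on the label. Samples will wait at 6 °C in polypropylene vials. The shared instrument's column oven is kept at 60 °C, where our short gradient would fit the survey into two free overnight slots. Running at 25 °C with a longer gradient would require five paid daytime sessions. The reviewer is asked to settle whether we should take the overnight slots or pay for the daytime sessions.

The main thing that could justify paying is that difluoroacetic acid, besides sharpening peaks, can hydrolyse proteins when warm, especially at Asp-Pro bonds, which capsid proteins contain. But your samples wait at 6 °C and meet the hot, dilute acid only for the minutes they spend on the column. Any clipping should be minor, and it would add fragments without changing the masses of the surviving VP1, VP2 and VP3. That would matter if you were reporting purity or degradation, but you are reporting identity.

Could heat shift the masses enough to confuse that call? Deamidation adds about 1 Da and oxidation 16 Da, whereas common serotypes generally differ from AAV2 by much more, and you have three proteins to compare. Heat also helps the acid and acetonitrile dissociate the capsid, and usually improves protein recovery, so 25 °C is not automatically safer. The short gradient might leave VP1 and VP2 partly overlapping, but at roughly 82 and 66 kDa they are readily distinguished by deconvolution.

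The overnight wait gives polypropylene time to adsorb capsids, which could weaken the minor VP1 and VP2 signals in dilute preparations. That costs sensitivity without altering mass, and daytime samples would sit in the same vials. Formulation salts and surfactants can likewise cause adducts or suppress ionization on either schedule. Protein retained on the column is more relevant to a wrong verdict, since carryover from a true AAV2 could appear in a weak, mislabelled neighbour. A cooler column is unlikely to help with that, and checking costs little.

I am confident that the paid sessions would not improve the serotype calls. Take the overnight slots at 60 °C, with a short blank between preparations.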